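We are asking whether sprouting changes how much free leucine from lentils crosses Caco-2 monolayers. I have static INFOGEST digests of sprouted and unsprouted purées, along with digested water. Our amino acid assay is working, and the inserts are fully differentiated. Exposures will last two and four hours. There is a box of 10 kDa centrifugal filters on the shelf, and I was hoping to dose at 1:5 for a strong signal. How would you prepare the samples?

People usually remove enzymes at 10 kDa and trust a normal MTT result. However, that filtrate can make living monolayers leaky even at 1:10, inflating apparent transport. Order 3 kDa units and start at 1:10. Whether 1:5 is tolerated varies by food.

At 4°C, spin each digest at 4,500 × g for 10 minutes, then through the 3 kDa membrane at 4,000 × g for 60 minutes. Check leucine recovery across this step. Sterile-filter at 0.22 µm and freeze at −80°C.

The standard diluent, serum-free, phenol red-free DMEM, contains leucine, so validate a simpler buffer, remembering that low calcium can weaken junctions.

Experience differs between labs, so pilot both purées and the water at both times on washed monolayers. Measure transepithelial electrical resistance immediately before and after exposure. Divide each treated after/before ratio by the buffer-only ratio and multiply by 100. This value and viability must each reach 80% of control. Otherwise, dilute more, suspecting digestive fluids if water fails and lentil compounds if only the purées do.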